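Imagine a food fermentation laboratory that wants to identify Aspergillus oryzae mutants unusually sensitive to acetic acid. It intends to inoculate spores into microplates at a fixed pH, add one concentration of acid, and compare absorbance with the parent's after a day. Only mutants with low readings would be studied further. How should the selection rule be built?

Start with how a reading arises. Spores germinate, growth begins after a lag, and biomass accumulates. A mutation can alter one stage alone, so each needs its own score, including a microscope count for germination. Differences can also depend on dose, which calls for untreated, moderate and strong treatments.

Next, a reading describes one culture format. With furfural, Neurospora crassa can show sensitivity on agar that static wells miss. My suspicion is that Aspergillus in acetic acid could do likewise, enough to justify agar plates whenever they are cheap. Follow colonies for days, and compare treated rate divided by untreated rate with the parent's ratio to cancel out baseline slowness.

Finally, only sensitive strains can reveal missed hits. If agar is expensive, first test several known agar-sensitive mutants and the parent in triplicate in both formats: untreated, at the screening dose and at doses inhibiting the parent equally. Use wells with agar spot checks only at a liquid dose that catches them all. Failing that, run both formats and keep anything reproducibly different.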